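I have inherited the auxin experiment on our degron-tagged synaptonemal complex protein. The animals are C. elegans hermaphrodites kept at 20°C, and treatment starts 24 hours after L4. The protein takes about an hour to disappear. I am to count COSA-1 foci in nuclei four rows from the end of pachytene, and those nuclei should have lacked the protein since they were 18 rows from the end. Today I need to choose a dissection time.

The path is 14 rows long, but its duration depends on where those rows lie. Nuclei cover about 1.2 rows per hour in early prophase and then lose speed, so the customary hour per row will not serve this far along.

I will split the path at row 12, where late pachytene begins. Six mid-pachytene rows at 0.79 rows per hour take 7.6 hours. Eight late rows at 0.57 take 14 hours. With an hour for degradation, I should dissect after about 23 hours on auxin.

Had I allowed 14 hours plus the lag, my scored nuclei would have lost the protein around row 12, and I would have missed mid-pachytene altogether.

Pachytene lengthens with age, so I need row counts from age-matched gonads at both onset and dissection before I assign stages. The rates also come from few animals tracked without auxin, and the last few rows are extrapolated. If I can get a Dendra2-H2B strain, I will photoconvert bands in both regions and follow them for ten hours on auxin. Otherwise, I will collect at 20, 23 and 26 hours.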